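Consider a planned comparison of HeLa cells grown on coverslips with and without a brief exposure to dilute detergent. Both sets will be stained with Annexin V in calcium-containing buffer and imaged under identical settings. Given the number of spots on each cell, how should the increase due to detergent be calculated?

Spots mark exposed phosphatidylserine, so the treated count equals a baseline plus whatever the detergent adds. In wall-digested budding yeast, the baseline includes signal at bud scars, giving total = scar spots + other spots. There, one removes the first term by staining with Calcofluor white and excluding spots on chitin rings. HeLa cells have no bud scars, so that term is zero and the total is already the count required. The untreated coverslips supply the remaining baseline. Count every spot, and subtract the untreated mean per cell from the treated mean.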